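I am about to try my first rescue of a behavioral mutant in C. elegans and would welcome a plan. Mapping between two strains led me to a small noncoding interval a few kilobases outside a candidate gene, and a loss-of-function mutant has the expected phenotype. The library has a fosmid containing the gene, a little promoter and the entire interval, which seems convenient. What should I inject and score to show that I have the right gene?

Genetic mapping can locate only sequences that differ between the strains you crossed. The gene may also depend on elements that both strains share, and these can sit much farther out on either side. Your fosmid could thus contain the causal site and still fail to rescue. A variant outside the gene is reason enough to start wide and narrow down afterward.

First, secure the genetics with independent alleles and complementation tests. You will then know whether a failed injection should make you doubt the construct.

Next comes the choice that matters most. Pick overlapping fosmids that jointly reach about 25–40 kb upstream and 25–40 kb downstream. They can recombine in the array to rebuild a region longer than any one insert. Be just as generous on the side away from your variant, and if the interval lies in an adjacent gene, take all of that gene. Inject this mixture in your first session, with each fosmid at about 10 ng/µL and a fluorescent marker.

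Alongside it, inject every fosmid individually, a short genomic construct and the marker by itself, which can change behavior. Keep a minimum of three independent lines from each mixture and run a minimum of three assays on each. If the mutant has several defects, evaluate them one by one, because expression can be right in one tissue and wrong in another.

Should only the mixture rescue, pare back each end to find what is needed. Confirm that rescue disappears when your candidate is disrupted, since so much DNA will carry other genes. Should nothing rescue, reach farther or add complex genomic carrier DNA before giving up. Do not assign a site of action using a reporter that cannot restore the behavior.

Treat my distances as a starting guess based on one locus. You may not need both flanks, and their benefit could be protection from silencing as easily as extra enhancers.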